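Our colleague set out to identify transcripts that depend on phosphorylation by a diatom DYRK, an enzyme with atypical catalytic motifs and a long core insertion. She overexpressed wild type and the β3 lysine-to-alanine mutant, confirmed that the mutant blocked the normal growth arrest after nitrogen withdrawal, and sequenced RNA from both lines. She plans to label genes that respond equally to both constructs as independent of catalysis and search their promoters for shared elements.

The promoter search should wait, because those labels assume that the mutant cannot phosphorylate anything. In such a divergent DYRK it might retain around half its activity, enough to drive some of the shared responses. Blocking arrest is no proof of inactivity. Strong interference can coexist with substantial catalysis, and far less active mutants may not interfere at all. Support for this comes from few data, so she should test her enzyme directly.

I recommend purifying wild type and a panel covering the lysine, the catalytic aspartate, the activation-loop tyrosine and atypical loop positions. She should assay matched amounts in replicate, within the linear range, with a mock purification. Residual activity in percent is 100 × (mutant − mock) / (wild type − mock).

A well-behaved mutant near background should anchor the RNA comparison, even if that requires sequencing a new line. She should also measure transgene RNA, total kinase transcript and ideally protein, since overexpression may lower endogenous expression. Any arrested line needs a viability check to exclude toxicity.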